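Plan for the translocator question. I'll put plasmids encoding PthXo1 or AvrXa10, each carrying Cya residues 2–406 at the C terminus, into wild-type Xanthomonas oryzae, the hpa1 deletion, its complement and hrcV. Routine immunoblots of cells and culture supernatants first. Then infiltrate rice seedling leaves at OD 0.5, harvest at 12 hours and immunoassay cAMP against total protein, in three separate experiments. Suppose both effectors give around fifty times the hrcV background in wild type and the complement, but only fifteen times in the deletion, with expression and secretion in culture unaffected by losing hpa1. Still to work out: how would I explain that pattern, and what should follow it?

Cya needs host calmodulin, so cAMP above the hrcV background reports effector that has reached the rice cytoplasm. After subtracting that background, the deletion gives 14/49 of the wild-type signal, or roughly 30%. Complementation ties the loss to hpa1, and normal expression and secretion in culture place the defect after export from the bacterium.

Could a 400-residue tag be distorting delivery? The export signal is at the N terminus, away from the tag, and fifty times background shows that both fusions are delivered well. Every strain carries the same fusions, so a general handicap cancels in the comparison. Whether the tagged effectors still activate transcription is irrelevant to a cyclase readout. The tag therefore gives me no good reason to doubt the pattern.

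Seeing the same drop with two effectors suggests a shared delivery step, while the remaining signal shows that some entry occurs without Hpa1. The next work should establish what this means for the plant and how Hpa1 acts. I'll measure OsSWEET11 induction by PthXo1 and the AvrXa10-triggered hypersensitive response in Xa10 rice, expecting both to be weaker or later with the deletion. Then I'll use Hpa1 truncations to map the region required and look for binding partners in the rice plasma membrane.

My explanation is that Hpa1 promotes translocation of both effectors into rice cells, with its loss cutting delivery by about 70%, as expected of a translocator or a helper of the translocon.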